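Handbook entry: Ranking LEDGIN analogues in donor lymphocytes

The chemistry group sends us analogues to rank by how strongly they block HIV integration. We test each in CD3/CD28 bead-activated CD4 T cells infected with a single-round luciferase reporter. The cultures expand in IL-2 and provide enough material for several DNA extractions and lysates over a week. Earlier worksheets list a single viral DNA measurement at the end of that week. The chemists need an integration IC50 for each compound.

1. Collect the ranking samples around day 3. Reporter-expressing cells appear to be outgrown afterward while silenced proviruses persist, so a week's wait can make a potent, silencing analogue look inactive.
2. Measure copies per cell by nested Alu-LTR qPCR against a single-copy gene, because total DNA includes unintegrated forms. Fit the IC50 to treated/vehicle ratios.
3. Divide vehicle-normalized luciferase per unit protein from that harvest by the copy ratio. This separates expression per provirus from provirus number.
4. Assay the same cultures again around day 7, and calculate R = day 7 copies / day 3 copies. If R(dose)/R(vehicle) increases with dose, report late values only as persisting proviruses. Normal cell counts do not exclude this bias.
5. Run raltegravir alongside at matched IC50 multiples as a reference for reduced integration alone. Its highest doses may also leave quiet proviruses.
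6. Add neighboring days for close rankings. Support for this timing comes from few donors, and day 3 is not proven free of selection.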